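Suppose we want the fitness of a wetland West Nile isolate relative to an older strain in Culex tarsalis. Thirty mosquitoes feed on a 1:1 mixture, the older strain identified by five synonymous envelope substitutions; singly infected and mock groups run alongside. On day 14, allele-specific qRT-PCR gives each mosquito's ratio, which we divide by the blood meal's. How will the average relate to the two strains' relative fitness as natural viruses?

Let's start with the label, because we are actually competing the isolate against a marked copy of the older strain. Synonymous substitutions leave the envelope protein alone, but they can alter RNA folding, codon use or dinucleotide content, and any cost would flatter the isolate in every mosquito. To matter, that cost must approach the difference between the strains. Five changes in about 11,000 bases, away from the main terminal RNA structures, are unlikely to do that unless the strains are nearly tied. Competing marked against unmarked parent would settle a close result.

Those same bases also determine detection. If one allele amplifies more efficiently, we get a roughly constant multiplier, which dividing by the blood meal ratio largely removes. Five mismatches should discriminate well, and our singly infected mosquitoes will reveal cross-detection. By day 14, residual meal RNA should be negligible beside replicated virus.

Then we have the midgut bottleneck. Few virions establish infection, so individual ratios can swing widely even between equal strains. This affects how we average: ratios of 10 and 0.1 have an arithmetic mean of about five, despite showing no overall advantage. We should use log ratios or, if some mosquitoes carry only one strain, model strain proportions so that those animals stay in.

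Averaged that way, our result should be a fair, if noisy, estimate of the natural viruses' relative fitness, with little bias from the marker. A normalised ratio above one favours the wetland isolate for infection and replication in the sampled Culex tarsalis tissue through day 14.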